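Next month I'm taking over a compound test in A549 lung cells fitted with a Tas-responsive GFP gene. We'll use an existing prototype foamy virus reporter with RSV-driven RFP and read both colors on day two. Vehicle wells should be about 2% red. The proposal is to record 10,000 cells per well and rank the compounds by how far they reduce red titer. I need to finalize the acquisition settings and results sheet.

Red titer alone could underrate a compound that suppresses Tas activity, so my sheet also needs the green share of red cells.

Will I have enough greens? This marker gives only about 10% overlap in HT1080 cells, unlike a Tas-linked marker. I don't know the A549 value, but 10% would leave me just 20 double positives.

I'll pilot vehicle and inhibited wells, then collect 200/(red fraction × green share) cells for 200 events. For now, I'll pencil in 100,000 for vehicle and at least a million for strong inhibitors, and rank on both readouts.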